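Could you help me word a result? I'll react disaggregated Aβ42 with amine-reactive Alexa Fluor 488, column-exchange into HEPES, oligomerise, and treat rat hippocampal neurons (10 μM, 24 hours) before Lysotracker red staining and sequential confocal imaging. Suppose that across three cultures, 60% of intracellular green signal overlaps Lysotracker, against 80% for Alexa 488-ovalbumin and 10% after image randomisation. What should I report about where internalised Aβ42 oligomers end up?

Let's follow one peptide. It picks up a charged dye on its N-terminus or a lysine, leaves the free dye behind on the column, and assembles with its neighbours. Could that tag send it somewhere unlabelled Aβ wouldn't go? It might shift oligomer size or uptake rate, but the neuron meets a whole assembly, and endocytosed material travels towards lysosomes without needing a special signal. To change our answer, the dye would have to override the main route, which is unlikely.

Now we're inside. We reach early endosomes within minutes and late endosomes and lysosomes within roughly an hour or a few. For the rest of the day we face acid and proteases, so we may aggregate further or be partly digested. Alexa 488 keeps shining either way. That preserves the record of our destination, although we may no longer be an oligomer when Lysotracker arrives.

At the microscope, sequential imaging limits bleed-through, and our 60% overlap sits far above the 10% chance level. Even ovalbumin, a standard lysosomal cargo, reaches only 80%. We shouldn't read the gap as escape into the cytosol, since weakly acidic vesicles would also lack staining.

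So we can write: "After 24 hours, most intracellular fluorescence from Alexa 488-labelled Aβ42 oligomers localised to Lysotracker-positive compartments (60%, versus 80% for ovalbumin and 10% after randomisation; three cultures), indicating delivery predominantly to acidic organelles, consistent with late endosomes and lysosomes."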